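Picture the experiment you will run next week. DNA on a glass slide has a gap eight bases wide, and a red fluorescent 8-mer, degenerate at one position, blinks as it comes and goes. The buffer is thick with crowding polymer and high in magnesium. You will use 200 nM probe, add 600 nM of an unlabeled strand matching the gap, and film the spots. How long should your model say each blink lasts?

You might say it lasts as long as before, since a competitor only takes empty seats. But here a matched competitor can make measured blinks markedly shorter, without any designed toehold. We don't know whether it pushes probe off or prevents quick returns. Evidence is limited, and results differ between labs, so test it yourselves. Measure dwells and total binding with no competitor, then with matched and mismatched competitors in turn. If binding drops while dwells hold, keep your blocking model. If dwells drop too, use the value you measure at 600 nM.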